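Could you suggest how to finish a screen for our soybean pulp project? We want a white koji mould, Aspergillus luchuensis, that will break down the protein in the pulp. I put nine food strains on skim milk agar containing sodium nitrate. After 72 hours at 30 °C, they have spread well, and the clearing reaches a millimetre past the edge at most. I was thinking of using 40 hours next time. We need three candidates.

At 40 hours you may have too little enzyme to see. Your colonies may be covering the agar as they clear it, so I would stop their growth and give the protease time to move ahead. Chilling does this because digestion continues slowly after spreading has ceased.

Pour fresh plates to one depth, leaving out the nitrate, which can conceal weak producers. Spot roughly 1,000 conidia per replicate. Keep your 3 days at 30 °C, trace the colony outlines, and then add 7 days at 4 °C in a closed box to prevent drying. Finally, record the diameters of the colony, C, and the clearing, H, and compare (H − C)/2 across strains.

The schedule is only lightly tested, and it comes from A. oryzae, so photograph a few pilot plates through the cold week. Look for unchanged outlines, a halo around a known producer, and no clearing in sterile agar. Abandon the approach if spreading continues. Check your leading candidates with supernatant assays at the pulp's pH and temperature, since chilled plates may rank them differently.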